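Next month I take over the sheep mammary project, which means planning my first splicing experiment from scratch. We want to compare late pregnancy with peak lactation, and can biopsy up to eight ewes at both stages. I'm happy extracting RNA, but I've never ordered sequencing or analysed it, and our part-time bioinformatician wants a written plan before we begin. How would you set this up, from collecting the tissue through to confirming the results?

Biopsy all eight ewes at both stages, around day 135 of pregnancy and three to four weeks after lambing, alternating udder halves. Standardise time since suckling, freeze tissue immediately and fix a piece to assess cell composition.

Extract with DNase treatment, keeping each ewe's pair together and aiming for RIN above 7. Order stranded poly(A) libraries in one batch, with 150-base paired reads and about 100 million pairs each, because milk protein transcripts dominate in lactation. If money is tight, sequence six ewes at that depth.

Align to the Rambouillet reference with two-pass STAR, then run rMATS with its paired model. Keep events with FDR below 0.05, inclusion changes of at least 10 percentage points and 20 junction reads per sample. Pooling both stages, check that every junction of both forms has reads, since annotated isoforms absent from mammary tissue can still give significant calls. Inspect ten events in IGV, then confirm them by RT-PCR from flanking exons and Sanger sequencing.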